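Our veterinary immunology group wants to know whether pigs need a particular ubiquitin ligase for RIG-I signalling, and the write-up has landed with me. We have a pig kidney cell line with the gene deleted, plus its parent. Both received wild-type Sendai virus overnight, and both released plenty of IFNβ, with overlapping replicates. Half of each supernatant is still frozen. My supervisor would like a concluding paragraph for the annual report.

The usual move is to compare the two IFNβ values and declare the ligase unnecessary. Its flaw is that wild-type Sendai can drive a full interferon response in cells missing a real contributor, possibly because of its antagonist proteins. That is known from one adaptor in mouse fibroblasts, so I must check whether it applies to pig cells.

Changing the stimulus matters most. I will run the wild-type virus beside an established C- or V-deficient strain, matching dose and harvest time. Other wells will get a vaccine strain of Newcastle disease virus or transfected in vitro-transcribed double-stranded RNA, which carries no viral proteins.

Meanwhile, I can thaw the supernatants for IL-6, since NF-κB can fail without interferon falling. IκBα transcripts would confirm that. I will also examine IRF7 phosphorylation, because normal IRF3 dimers would not clear that branch. Any deficit must disappear when I restore the ligase.

For now, the report will say that IFNβ was unchanged with this virus, dose and time, and that a role downstream of RIG-I remains open.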